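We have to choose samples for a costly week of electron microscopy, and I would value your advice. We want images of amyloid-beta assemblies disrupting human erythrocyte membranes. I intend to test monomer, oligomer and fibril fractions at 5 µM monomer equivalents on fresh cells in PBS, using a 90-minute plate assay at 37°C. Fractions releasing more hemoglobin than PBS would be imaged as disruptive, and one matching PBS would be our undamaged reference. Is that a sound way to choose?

Your undamaged reference is the vulnerable choice. There is a report of fresh human red cells lysing in PBS alone under such conditions, which implies less lysis with bovine serum albumin (BSA). If a fraction lowers background while rupturing some cells, you could end up imaging damage as your normal.

Put PBS, BSA, time-zero and full-lysis wells beside the fractions, keeping the buffer identical. Try 5 µM BSA initially, as there is no agreed concentration. If the baselines coincide near time zero, select as planned. Anything clearly above both is hemolytic.

If BSA is lower, rerun with triplicates of an unrelated inert protein at the test concentration. Do not assume your monomer is inert. Use the protein baseline only if that control falls as far as BSA, since protection could be specific to albumin. Otherwise report both, and count borderline fractions as disruptive only if lysis climbs with dose or is specifically blocked by an inhibitor, added to the baselines too. Book the microscope after these controls have sorted your fractions.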